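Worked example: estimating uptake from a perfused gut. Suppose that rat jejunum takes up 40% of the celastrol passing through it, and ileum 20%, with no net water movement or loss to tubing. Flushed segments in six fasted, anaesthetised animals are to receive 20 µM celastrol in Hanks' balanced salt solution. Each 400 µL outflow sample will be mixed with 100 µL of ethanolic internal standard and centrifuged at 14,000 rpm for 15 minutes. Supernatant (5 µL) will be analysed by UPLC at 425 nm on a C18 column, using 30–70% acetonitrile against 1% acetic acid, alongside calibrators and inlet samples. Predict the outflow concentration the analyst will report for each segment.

The analyst will report about 12 µM for jejunum and 16 µM for ileum.

With no water movement or tubing loss, the outflow contains whatever the gut leaves behind: 20 × 0.60 = 12 µM and 20 × 0.80 = 16 µM. Adding internal standard dilutes these to 9.6 and 12.8 µM in the vial, but calibrators and inlet samples prepared the same way share that dilution, so it cancels.

Could material shed by the gut distort the peaks? It would have to remain after centrifugation, elute with celastrol or the internal standard, and absorb appreciably at 425 nm. Most proteins, nucleotides and bile salts absorb only in the ultraviolet, whereas celastrol is strongly coloured. Bilirubin and haem do absorb near this wavelength, but flushed segments from fasted rats should release only traces, which would still have to match a retention time on the gradient. That is very unlikely to rival drops of 4 and 8 µM.

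The outflow-to-inlet ratios will therefore be close to 0.60 and 0.80.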